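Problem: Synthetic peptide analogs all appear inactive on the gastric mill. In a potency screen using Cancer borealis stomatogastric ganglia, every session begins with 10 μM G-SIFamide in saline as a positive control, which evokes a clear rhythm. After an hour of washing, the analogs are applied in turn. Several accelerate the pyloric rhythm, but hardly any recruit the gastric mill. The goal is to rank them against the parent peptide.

Likely cause: The positive control has desensitized the circuit. At that concentration, one application impairs gastric mill activation for hours while leaving pyloric excitation intact. Longer washing is unlikely to help.

Remedy: Move the benchmark to its own ganglia, and retest each analog as the sole treatment on fresh ones. Compare counts of inferior cardiac bursts lasting one second or more across preparations. Whether the analogs also desensitize is unknown, so reuse tissue only if your strongest analog treatment, repeated after washing, reproduces its original gastric mill response.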